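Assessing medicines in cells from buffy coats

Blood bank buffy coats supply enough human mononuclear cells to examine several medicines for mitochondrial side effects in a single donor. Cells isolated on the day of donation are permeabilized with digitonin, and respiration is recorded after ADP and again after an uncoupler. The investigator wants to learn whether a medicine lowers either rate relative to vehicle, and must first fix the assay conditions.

The customary procedure is to increase digitonin in the presence of rotenone, succinate and ADP until respiration is greatest. In mononuclear cells, however, the curve is biphasic and its summit represents an overdose. Even vehicle controls are then inhibited, which distorts the apparent drug effect.

Calibration should instead use untreated cells taken through the entire assay, with one dose per chamber across roughly 2–6 µg/million cells. A suspension of at least 5 million cells/mL is incubated with digitonin, pyruvate and malate for about 15 minutes. ADP, glutamate and succinate establish phosphorylating capacity (P), and careful FCCP titration without oligomycin establishes uncoupled capacity (E). Each is corrected for oxygen use after rotenone and antimycin A.

The appropriate dose yields high, approximately equal values. Below it, restricted ADP entry makes P too small. Above it, E declines first and P follows, so equality alone is insufficient.

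Support for this criterion is modest, and it should be verified in local preparations. The dose is then held constant for treated cells, because a medicine that inhibits phosphorylation can produce a real gap.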